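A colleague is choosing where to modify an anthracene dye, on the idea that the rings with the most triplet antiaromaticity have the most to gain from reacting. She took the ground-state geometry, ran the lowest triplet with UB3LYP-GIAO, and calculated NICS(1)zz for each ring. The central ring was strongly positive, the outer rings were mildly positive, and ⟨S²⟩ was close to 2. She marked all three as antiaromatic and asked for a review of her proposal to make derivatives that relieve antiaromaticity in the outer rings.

UB3LYP values of NICS(1)zz for small acene triplets run roughly 10–30 ppm more positive than those from full π-space CASSCF, which includes nondynamic correlation. A clean ⟨S²⟩ does not exclude this bias. Her central ring should keep its label, but the outer rings may have no antiaromaticity to relieve.

Before choosing derivatives, she should run state-optimized CASSCF-GIAO in Dalton at the same geometry, using 6-311G(d) with all fourteen π electrons active in fourteen orbitals. After identifying T1 by its symmetry and dominant configurations, she should take −σzz at 1 Å above each ring center, with z perpendicular to the ring and only the orbital contribution included. A value within a few ppm of zero means nonaromatic.

If that costs too much, she should add UHF-GIAO with her original geometry and basis, since it usually errs the other way. Labels shared by both methods can stand. Modest values of opposite sign mean probably nonaromatic, although they are not strict bounds. In that case, she should report both and find another rationale for targeting the outer rings.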